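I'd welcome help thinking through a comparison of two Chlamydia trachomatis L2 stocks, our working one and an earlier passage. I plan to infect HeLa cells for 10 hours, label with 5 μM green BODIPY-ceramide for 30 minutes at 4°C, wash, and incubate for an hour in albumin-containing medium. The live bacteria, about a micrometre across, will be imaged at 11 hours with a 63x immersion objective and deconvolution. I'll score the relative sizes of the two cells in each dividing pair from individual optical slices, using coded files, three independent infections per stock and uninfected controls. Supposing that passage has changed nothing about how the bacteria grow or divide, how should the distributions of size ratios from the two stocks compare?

My first thought is about what a single slice does to a pair. If two equal cells are tilted, the plane can pass through the middle of one and the edge of the other, making them look unequal. For an ideal sphere a micrometre across, a cut 0.3 μm off centre gives about 80% of the true diameter. The optical section is itself roughly half a micrometre or more thick, which softens this, but I would still expect some symmetric pairs to look lopsided.

Would that error really cancel between stocks? It depends on cell size, pair orientation, the optics and how slices are chosen. If growth and division are unchanged, sizes and shapes match, and I see no reason for one stock to lie differently within the same host cells. Coded files keep slice selection from favouring either. The distortion could broaden or shift both distributions, but separating them would take a systematic difference in orientation or imaging, and nothing here supplies one.

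I also wonder whether the stocks differ in something besides passage, such as infectious titre or the fraction of dead particles. That would chiefly change how many pairs I could find. A very large difference in multiplicity might alter crowding or timing, but at ordinary, comparable doses I would expect little effect on the ratio within a pair. Both stocks also get the same chilling, labelling and chase, and should respond alike under your supposition.

So I expect the two distributions to overlap, with similar centres and spreads, apart from sampling and infection-to-infection variation. Your design is sound for that comparison. I would only avoid treating the shared distribution as the true three-dimensional size ratio, or a lopsided slice as proof of budding. For that separate question, I would measure each cell at its own widest plane in a stack.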